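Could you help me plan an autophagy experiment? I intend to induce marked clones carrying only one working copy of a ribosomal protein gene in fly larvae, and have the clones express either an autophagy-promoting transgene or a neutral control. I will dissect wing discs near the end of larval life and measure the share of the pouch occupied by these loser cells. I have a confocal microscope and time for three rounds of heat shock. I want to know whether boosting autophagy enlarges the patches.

The most useful change is to sort the larvae by sex before dissecting. Minute cells cover less of the wing pouch in males, probably through slower growth relative to the surrounding wild-type cells. In a pooled comparison, extra females in the autophagy group could create a rescue, and extra males could hide one. The gap holds for RpS3 and RpL27A. If yours is another gene, let your first round tell you whether it applies and in which direction.

1. Heat-shock the autophagy and control crosses together, with similar larval ages and densities.
2. Collect about 15 males and 15 females per genotype, taking both sexes from the same vial. Males have large, clear testes visible in the posterior fat body. Keep the four groups separate from then on.
3. Stain for cleaved Dcp-1 at 1:2500 and image the whole pouch in 1 µm Z-steps.
4. Calculate coverage for each disc as loser area divided by pouch area.
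5. Compare males with females within each genotype. Then compare autophagy with control among females, and again among males.
6. If the sexes differ, the first remedy to try is to use one sex for the remaining rounds or keep analysing the two separately.
7. Include same-sex controls in all three rounds. Coverage moves between batches even within one sex, so an earlier round's controls will not serve.
8. Score border death as the number of apoptotic loser cells within 8 µm of the clone border, about two cell diameters, divided by all loser cells in that band. Inhibiting apoptosis can reduce death without enlarging Minute clones, so area alone could miss a protective effect.

Conclude that autophagy enlarges the patches if coverage exceeds that of same-sex, same-batch controls across your rounds. If only border death falls, report reduced death without a detectable gain in area.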